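Can a drug conceal the very route it was chosen to reveal? Bafilomycin stops lysosomal digestion, so proteins sent to lysosomes should collect there. But the pump it inhibits also acidifies the Golgi, and long treatment probably strands some cargo upstream, making delivery look minor. One treatment has altered two steps behind a single observation.

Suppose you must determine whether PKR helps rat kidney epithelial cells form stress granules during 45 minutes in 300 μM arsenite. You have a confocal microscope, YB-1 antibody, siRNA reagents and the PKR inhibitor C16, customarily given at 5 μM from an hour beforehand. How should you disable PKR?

Choosing the drug would again leave one observation open to two influences.

| Part | Trafficking | Granules |
|---|---|---|
| Intended block | Digestion | PKR signalling |
| Other step | Golgi exit | Assembly |
| Error | Delivery understated | PKR's role overstated |

C16's extra effect has to be learned as a fact. On this schedule it removes most granules while sparing eIF2α phosphorylation, even though arsenite relies mainly on HRI. It shares with actinomycin D the ability to drive HuR and TIA-1 out of the nucleus, a shift that accompanies suppression but isn't proven to cause it.

Choose siRNA, confirm depletion, and measure phospho-eIF2α alongside YB-1 granules. If you add a C16 arm, stain HuR with and without arsenite, and divide mean nuclear by mean cytoplasmic intensity. Accept only conditions that inhibit PKR while keeping this ratio at the vehicle level.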